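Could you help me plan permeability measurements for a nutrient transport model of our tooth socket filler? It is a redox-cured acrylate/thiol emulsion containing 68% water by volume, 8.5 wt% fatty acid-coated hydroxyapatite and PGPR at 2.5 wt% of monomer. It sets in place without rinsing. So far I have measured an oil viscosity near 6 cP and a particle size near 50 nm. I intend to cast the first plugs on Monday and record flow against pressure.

Your permeability will depend chiefly on whether the pores connect, so plan Monday's mixing around adding PGPR just before the last water. Putting it in with the particles risks losing the emulsion. Stirring it into the finished emulsion can give sound-looking plugs whose pores are sealed.

1. Disperse the mineral and initiator in the monomers, holding back enough thiol to dilute the PGPR one to one by mass.
2. Split your aqueous phase, 1% w/v calcium chloride, into thirds.
3. Incorporate the first and then the second by hand shaking in 25-second bursts. A centrifugal mixer may not emulsify this formulation.
4. Add the PGPR solution, follow with the remaining third, shake until uniform, and cure.
5. Break a spare plug and confirm connecting windows by electron microscopy.

Support for this sequence is qualitative, and other groups have had mixed outcomes, so also try early and final addition at the same dose.

Then calculate Darcy permeability as flow rate times fluid viscosity times plug length, divided by the product of cross-sectional area and pressure drop. Expect only modest interconnection, and give your model the measured value.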